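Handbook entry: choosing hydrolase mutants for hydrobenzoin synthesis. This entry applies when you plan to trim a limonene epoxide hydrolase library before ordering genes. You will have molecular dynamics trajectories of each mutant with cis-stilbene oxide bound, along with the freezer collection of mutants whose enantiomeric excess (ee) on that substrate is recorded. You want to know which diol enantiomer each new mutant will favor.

1. **Simulate freezer mutants of both preferences first.** Tallying reaction-ready frames (near-attack conformations) misassigns about half of mutants in this reaction, so an untested filter throws away good genes.
2. **Require both preferences to be recovered.** The tally must also outperform always naming the commoner product, because a lopsided collection flatters overall accuracy.
3. **Don't answer a failure with more sampling.** Neither longer runs nor additional starting structures cure it.
4. **After a failure, assay ee or compare the two transition states in a density functional theory cluster model.** The lower one predicts the product. Cost restricts this to a few mutants.
5. **Try that calculation on the freezer mutants too.** Its support is slim and comes only from highly selective enzymes.
6. **Record only which transition state is lower.** Gaps are off by about 5 kJ/mol or more, which can scramble rankings and flip the call for weakly selective mutants.
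7. **Strike no gene from the order on tallies that failed step 2.** Choose the final catalyst by its measured ee.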